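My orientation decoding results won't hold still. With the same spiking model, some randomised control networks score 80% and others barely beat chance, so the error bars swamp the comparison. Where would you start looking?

I'd start with firing rates, because randomisation may be pushing some networks into silence or saturation. Plot each control's accuracy against its mean rate and fraction of silent cells, then work through these causes.

1. The shuffle may be changing excitatory and inhibitory balance. If failures have extreme rates, shuffle within each connection type and among each neuron's incoming weights, preserving its total input. If rates still differ, tune one gain per network to match the intact model. If the weights were learned, shuffling can leave strongly driven cells under-inhibited, exaggerating how much the wiring matters. In that case, also try never-trained random networks with inhibition scaled to the trained excitation/inhibition balance, checking that rates, irregularity and correlations match.

2. Some networks may inherit orientation bias by chance, especially with few inputs per cell. If rates match but tuning strength predicts accuracy, the spread is real and you need more networks.

3. The decoder may be unstable. Rerun one good and one bad network with five new input seeds and data splits. If their scores swap or wander, add trials, aiming for 50 to 100 per orientation, and use a regularised linear decoder. Refit it for every network, standardising within training folds and dropping constant cells.

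Keep separate seeds for wiring, input and decoding so you can vary one at a time. If the spread survives, run 20 to 30 controls on identical stimuli, show every point, and bootstrap the difference across networks. Keep the failures in, since how often random wiring works is part of your result.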